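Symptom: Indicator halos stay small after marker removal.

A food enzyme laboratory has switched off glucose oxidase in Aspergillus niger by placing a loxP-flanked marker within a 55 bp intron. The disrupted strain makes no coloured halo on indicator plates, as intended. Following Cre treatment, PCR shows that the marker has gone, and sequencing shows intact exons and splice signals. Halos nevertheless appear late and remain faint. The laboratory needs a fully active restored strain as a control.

Likely cause: The loxP site left in the intron is reducing expression. It is tempting to assume that splicing discards this scar, but its 13 bp inverted repeats may pair close to the splice signals. That mechanism is unproven, yet a scar in a short intron can impair a gene considerably. Repeating the Cre treatment will not remove a lone site.

Remedy: Start again from the wild type and move the insertion out of the intron.

1. Join the homology arms about 7 bp ahead of a reliably mapped start codon, without removing any sequence. A cassette here can shut the gene off while leaving a nearly harmless scar.
2. Point both loxP sites the same way, minimise flanking cloning sequence, and check that the predicted scar supplies no start codon.
3. Confirm that the purified transformant lacks a halo, then excise and genotype.

Verification: This advice rests on little evidence, and experience elsewhere is mixed. Inoculate several excisants, their parent and the wild type equally, and compare halo timing and strength before accepting a control strain.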